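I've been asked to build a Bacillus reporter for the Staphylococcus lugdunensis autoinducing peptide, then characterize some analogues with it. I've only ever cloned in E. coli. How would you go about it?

I'd put S. lugdunensis agrC and agrA, plus its P3 promoter driving GFP, into the Bacillus subtilis 168 chromosome. Omit agrB and agrD so the cells make no peptide, and match your synthetic AIP to the receptor's agr group.

1. Clone in E. coli as usual, putting xylose-inducible agrCA in a lacA integration vector and P3-GFP in an amyE vector. Use Bacillus ribosome binding sites.
2. Transform naturally competent cells with about 1 µg of linearized plasmid, one construct at a time. Typical selections are 5 µg/mL chloramphenicol or 100 µg/mL spectinomycin. Confirm both junctions by PCR, and keep a P3-only control strain.
3. Dilute exponential cells to OD600 0.05 in black, clear-bottomed plates and follow GFP/OD for six hours at 37 °C. Titrate xylose from 0 to 1% for the best fold induction by AIP, since basal AgrA activity can raise the background and narrow your window.
4. Test native AIP and analogues from 0.1 nM to 10 µM at constant DMSO, then repeat every analogue, including apparent activators, against native AIP at its EC80 to measure inhibition. One that raises the signal alone but lowers it in competition is a partial agonist in your reporter. Run three independent cultures.

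If the signal is weak, switch to luxABCDE, which avoids autofluorescence. If there's none, try S. aureus AgrA and P3 with your receptor. Confirm key analogues in S. lugdunensis, especially activators. With other staphylococcal receptors, some close AIP analogues activate in Bacillus yet inhibit in the native host, and yours may do the same.

Freeze peptides as single-use DMSO aliquots, because thiolactones hydrolyze in water.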